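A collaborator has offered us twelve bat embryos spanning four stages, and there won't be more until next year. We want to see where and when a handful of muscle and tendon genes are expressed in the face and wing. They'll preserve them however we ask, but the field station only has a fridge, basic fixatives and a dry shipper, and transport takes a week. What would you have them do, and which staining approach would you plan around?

I'd have them freeze half of each head unfixed for sections, and ship the rest PFA-fixed in methanol. Fixed whole mounts can miss weak early facial expression, such as Scx, making tendon seem to lag muscle. Plan around multiplexed HCR. It gives you several genes per specimen, and probes can be designed from sequence alone.

1. Send a kit with OCT, molds, sealed 16% PFA ampoules, RNase-free PBS, Tween, methanol and leakproof tubes. Have them rehearse on mouse or chick embryos if possible.
2. Dissect promptly into cold PBS, remove the membranes, and photograph each embryo with a scale for staging. Freeze half the head (all of it if too small to split) and one wing in OCT in the dry shipper, plus a little spare tissue for RNA and sequence checks. Ship these frozen and store at -80°C.
3. Open the trunk of larger embryos to admit fixative. Fix the remainder in at least ten volumes of fresh 4% PFA for about 24 hours in the fridge, one embryo per tube, recording the times.
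4. Wash three times in PBS with 0.1% Tween, then pass through 25, 50, 75 and twice 100% methanol, for 15 to 30 minutes each, longer for big specimens.
5. Store in the fridge and ship on cold packs, then move to -20°C, where they should keep for many months. A week in cool methanol is fine. Arrange permits and flammable goods paperwork early.

If methanol is unavailable, graded ethanol to 70% works for transit. If solvents can't travel, sink the fixed tissue in 30% sucrose, freeze in OCT and use the dry shipper, which commits you to sections. Avoid leaving it in fixative all week, as that reduces signal.

With about three embryos per stage, I'd call onset on serial fresh-frozen sections, fixed on the slide in cold 4% PFA for 15 minutes, and use cleared whole mounts for anatomy. Favor sections at older stages too, where skin limits penetration. Start with Scx, Myod1 and Myog, adding Pax3 early or Tnmd late, and design around 20 to 30 probe pairs per gene against your species or its closest sequenced relative. Keep RNAscope on spare sections for anything too faint.

Optimize on mouse first, then test the bat probes on trunk tissue, which contains both muscle and tendon, before touching a face or wing. Trunk signal can't validate a blank face. Whole mounts may miss more or less in bats than in mice, so compare the two sides.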